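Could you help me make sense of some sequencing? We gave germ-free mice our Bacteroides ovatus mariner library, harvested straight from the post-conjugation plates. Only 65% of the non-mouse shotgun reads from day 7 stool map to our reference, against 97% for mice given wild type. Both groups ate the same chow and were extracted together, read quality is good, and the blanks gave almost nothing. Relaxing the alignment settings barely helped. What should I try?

Identify the unmapped reads first. My best bet is E. coli donor carried over from the conjugation plates, since it can survive selection and expand in germ-free mice.

1. Restore your original alignment settings and classify the unmapped reads with Kraken2. Then map against B. ovatus, E. coli K-12 and your delivery plasmid together. Even coverage across the E. coli chromosome points to the donor, and RP4 transfer genes strengthen the case.
2. If it isn't E. coli, assemble the leftovers and BLAST the largest contigs to find the contaminant. Transposon sequence alone is far too short to explain the gap.
3. Plate the library stock and stool aerobically on LB, adding diaminopimelic acid (DAP) if your donor needs it. B. ovatus won't grow. A positive stock identifies the source, while a clean stock with only some cages affected suggests a husbandry breach.
4. If the donor is confirmed, replate the library anaerobically on 200 µg/ml gentamicin plus your transposon antibiotic, aiming for at least ten colonies per mutant. Recheck purity and insertion diversity before freezing aliquots. Should that fail, rebuild with a DAP-dependent donor, keeping the gentamicin and the checks on stock and stool, because omitting DAP alone can leave survivors.

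Your existing insertion counts may still give useful candidates once vector reads are removed, but they would describe fitness alongside a second organism. Repeat key comparisons, especially any metabolomics, with the clean pool.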